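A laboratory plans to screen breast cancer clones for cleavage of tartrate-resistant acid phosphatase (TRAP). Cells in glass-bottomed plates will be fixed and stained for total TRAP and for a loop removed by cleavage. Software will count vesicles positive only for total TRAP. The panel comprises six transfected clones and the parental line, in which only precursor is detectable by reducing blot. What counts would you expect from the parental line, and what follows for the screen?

A good answer starts by noticing that the score credits a reaction whenever a probe fails to attach. Attachment requires an exposed site, so intact molecules can earn the same score when their shape or neighbours block it. The immune receptor Siglec-1 illustrates this: it binds sugars on its own cell surface, and one antibody consequently undercounts it.

The vulnerable site here is TRAP's loop. Blotting unfolds the precursor, whereas fixation can preserve conformations and partners that hide the loop in particular compartments. The screen would therefore overestimate cleavage, and might favour clones that simply store more precursor in vesicles.

The parental count should not be expected to be zero. Vesicles staining only for total TRAP occur in cells with no detectable cleaved form. Masking is the probable explanation, although traces of cleaved protein or off-target staining remain possible. Before ranking clones, the laboratory should stain and image parental and transfected cells identically, in at least three independent cultures, and check specificity in knockout cells. If the parental mismatch persists, the counts should be reported as vesicles lacking an accessible loop, with the isoform unassigned.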